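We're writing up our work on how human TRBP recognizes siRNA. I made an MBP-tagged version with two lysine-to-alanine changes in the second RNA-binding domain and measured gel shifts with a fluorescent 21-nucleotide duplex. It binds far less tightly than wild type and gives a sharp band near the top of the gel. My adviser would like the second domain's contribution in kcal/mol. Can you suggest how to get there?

The natural first move is to fit both curves and take ΔΔG = RT ln[Kd(mutant)/Kd(wild type)]. That represents the domain's contribution only when both complexes have the same stoichiometry. Your high band raises doubt, because TRBP with one disabled domain can form enlarged complexes, apparently multimers, while binding less tightly.

Load the mutant titration next to low and high wild-type concentrations to mark the one-protein and two-protein complexes. Migration above both is a warning, although charge and shape also matter.

Then put your main effort into gel filtration of both complexes, using at least three protein concentrations that bracket each binding transition. Blot the fractions for TRBP, and include duplex alone and fusion protein alone. Mass that rises as you add protein suggests multimerization. Your tag and buffer could affect assembly, so use your actual assay materials, adding light scattering if the composition remains unclear.

If stoichiometries differ, publish apparent Kd values together with sizes. Approach your adviser's question through isolated domains or deletions that you have shown to be monomeric.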